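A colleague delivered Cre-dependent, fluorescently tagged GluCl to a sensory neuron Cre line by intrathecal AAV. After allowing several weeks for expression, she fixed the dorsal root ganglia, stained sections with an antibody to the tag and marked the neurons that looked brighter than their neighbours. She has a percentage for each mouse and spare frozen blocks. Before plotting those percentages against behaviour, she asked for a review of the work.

Recount the spare tissue by amplified in situ hybridisation for the tag's mRNA, and use that as the main result. With this delivery route, tagged GluCl can be so scarce in each neuron that an antibody fails to separate expressing cells from background. The present percentages may therefore depend on where she drew the line, and missed cells would weaken the relationship with behaviour. Hybridisation does not need the protein to accumulate.

1. Obtain an RNAscope or similar kit, positive and negative control probes, and an eGFP probe. This also recognises YFP and Cerulean, although recoded tags need checking.
2. Cut fixed cryosections under RNase-free conditions. Include Cre-negative mice given the same viruses, injecting some if necessary, because leak can only appear where vector is present.
3. Treat with hydrogen peroxide and protease, then hybridise for two hours at 40°C. Run both control probes on matching sections. The positive control will show whether RNA has survived storage.
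4. Amplify, develop with Fast Red or a tyramide fluorophore, and costain for a neuronal marker.
5. Keep the imaging settings constant, outline the neurons and measure each one's intensity. Accept a cell only if it exceeds the negative-probe mean plus two standard deviations.
6. Score roughly 300 or more neurons per mouse and divide positives by the total. Calculate leak in the Cre-negative animals the same way.
7. Check that positive cells match the intended population in size or Cre-reporter labelling, and probe the spinal cord for spread.

The graph should describe neurons containing mRNA for either subunit, since the probe neither distinguishes the tags nor demonstrates a functional channel.

The concern about staining rests on limited, qualitative experience, so her counts cannot be corrected by a known factor. She can keep using the antibody if it gives a clearly distinct positive population and agrees with hybridisation on adjacent sections.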